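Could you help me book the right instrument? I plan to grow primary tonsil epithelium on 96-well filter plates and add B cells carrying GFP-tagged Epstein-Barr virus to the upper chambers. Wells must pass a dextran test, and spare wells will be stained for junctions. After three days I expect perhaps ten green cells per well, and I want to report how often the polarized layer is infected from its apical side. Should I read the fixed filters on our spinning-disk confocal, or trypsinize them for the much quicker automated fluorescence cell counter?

Book the spinning-disk confocal, and use it to find the height of every green cell. In tonsil cultures exposed this way, positives can lie on top of the monolayer even when it blocks dextran and has correct junctions. Trypsin would mix them with the sheet, and with only ten positives per well they could make up your entire signal.

1. Include unexposed wells and wells for earlier harvests, such as days one and two. Save an apical wash before each fixation.
2. Stain nuclei, ZO-1 and CD45. Exclude CD45-positive cells as leftover B cells.
3. Acquire stacks from the filter to above the highest cell. Outline the monolayer with GFP hidden, and do not assume that the uppermost nuclei belong to it.
4. Restore GFP and examine each positive in XZ and YZ views. An integrated cell shares its neighbors' ZO-1 belt. An overlying cell sits above that belt with monolayer cells beneath it.
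5. Divide integrated positives by all integrated cells in the same area and multiply by 100. List overlying and ambiguous cells separately.

Do not write off the overlying group yet. Those cells are probably unpolarized and may have been there before exposure, but a sealed epithelium can also expel infected cells. Airway cultures do so with rhinovirus and measles virus, although that does not establish it for your virus.

Your extra wells help you weigh these readings. Similar numbers of overlying cells with and without exposure fit a pre-existing population, while leaving room for rare expulsion. Green cells that are on top from the outset favor an artifact, unless they left the sheet before GFP became visible. Green cells seen first in the sheet, and later above it or in the wash, favor real entry.

Make the integrated percentage your main figure, and count overlying positives toward apical entry if these checks point to expulsion.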